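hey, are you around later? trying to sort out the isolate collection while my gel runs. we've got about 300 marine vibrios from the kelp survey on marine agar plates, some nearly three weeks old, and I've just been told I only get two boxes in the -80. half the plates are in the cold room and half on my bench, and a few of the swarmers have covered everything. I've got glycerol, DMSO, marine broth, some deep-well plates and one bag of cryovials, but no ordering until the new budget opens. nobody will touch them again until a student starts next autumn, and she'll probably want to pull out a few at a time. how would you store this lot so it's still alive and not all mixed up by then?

I'd freeze everything in marine broth with 20% glycerol, in individual tubes where possible, so she can retrieve a few safely. Two boxes hold only 162 to 200 cryovials, and four deep-well plates probably won't fit. Use cryovials for priority isolates in one box, and scrounge sterile PCR tubes for the rest, packed in numbered bags in the other.

- Start with the oldest and cold room plates, since vibrios often lose culturability in the cold.
- Restreak swarmed or mixed cultures on well-dried plates, ideally with 3 to 4% agar. Flag any that stay mixed.
- Grow single colonies overnight in 1 mL broth at their isolation temperature, using alternate deep wells to limit splashover. If nothing grows, try a heavy sweep and repurify.
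- Mix two parts culture with one part sterile 60% glycerol and freeze.
- Number every tube, share a location spreadsheet, and revive a dozen before binning the plates.

If you can negotiate space for four deep-well plates, they're quicker, but need freezer-proof seals and must never thaw. Soft marine agar stabs kept dark at room temperature can take any overflow, though someone should check them every few months.

Leave the student a note to work on dry ice and scrape the frozen surface.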